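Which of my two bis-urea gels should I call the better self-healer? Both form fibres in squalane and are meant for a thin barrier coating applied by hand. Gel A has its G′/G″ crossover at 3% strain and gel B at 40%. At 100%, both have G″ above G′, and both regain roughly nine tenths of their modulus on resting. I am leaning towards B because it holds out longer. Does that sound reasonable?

You can't choose yet. The crossover doesn't predict healing, and passing it doesn't prove you destroyed the network. Plenty of fibres probably survive 100% and simply reconnect. Hand application goes far beyond that, where either gel might recover hardly at all.

Take both up to about 700%. Load fresh material and get a steady G′ at 1 Hz, using a strain linear for both. Alternate 3 minutes of breaking with 30 minutes at that small strain, raising the breaking strain from 100% by another 100% each round. Quote every recovery as a percentage of the very first modulus.

Then use new loadings at 100%, 700% and any strain that halved recovery, since the climbing run includes earlier damage. Give each three or four cycles of 10 minutes on and 50 off, extending everyone's rest if G′ is still climbing. Watch for edge fracture or ejection, and repeat bad recoveries on rough plates.

Favour whichever survives the harsh treatment, but report both levels with timings. The 700% figure rests on few gels, so see where your own curves drop.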